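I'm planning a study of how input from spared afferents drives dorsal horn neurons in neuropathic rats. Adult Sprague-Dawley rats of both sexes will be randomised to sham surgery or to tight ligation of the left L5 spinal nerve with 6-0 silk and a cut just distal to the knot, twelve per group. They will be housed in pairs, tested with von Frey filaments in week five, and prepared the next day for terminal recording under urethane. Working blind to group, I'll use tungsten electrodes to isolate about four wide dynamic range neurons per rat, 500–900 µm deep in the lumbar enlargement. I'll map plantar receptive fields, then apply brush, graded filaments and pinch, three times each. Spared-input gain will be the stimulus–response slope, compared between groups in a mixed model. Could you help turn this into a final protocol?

Your interpretation depends on every response from the paw arriving through uninjured afferents, and by week five that is no longer guaranteed. Cutting beside the knot leaves the distal stump close by, and sprouts can bypass a ligature and enter its vacant pathways. At a few millimetres a day, they would be nowhere near the foot after one week but could be reaching it after five. I cannot say how many would arrive, but regenerated L5 input would look like spared input at your electrode. Recording earlier would sacrifice the chronic time point, while cutting the L5 root beforehand would remove ectopic activity that may sustain the gain you want to measure.

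There is also a sampling risk. Neurons in the L5 segment lose much of their drive, so searching the whole enlargement for responsive cells could yield mostly L4 neurons in ligated rats and a mixture in shams. A slope difference might then reflect location.

Other concerns hold up less well. Urethane is common to both groups, three stimulus repeats should cause little sensitisation with pinch last, and your mixed model handles clustered neurons as long as rat is a random effect.

Keep your randomisation, surgery, group sizes, week-five testing and stimulus series, calculating slopes from the graded filaments. Confine recording in both groups to the left L4 segment, identified by its root entry zone. After the last unit in each rat, cut the L5 dorsal root near the cord, place its peripheral end on hook electrodes, and record while stimulating the plantar skin and then the tibial nerve at the ankle at C-fibre strength. Shams will show that this recording works. Specify now that ligated rats with a conducted L5 response will be reported separately, and base the spared-input claim on those without one.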